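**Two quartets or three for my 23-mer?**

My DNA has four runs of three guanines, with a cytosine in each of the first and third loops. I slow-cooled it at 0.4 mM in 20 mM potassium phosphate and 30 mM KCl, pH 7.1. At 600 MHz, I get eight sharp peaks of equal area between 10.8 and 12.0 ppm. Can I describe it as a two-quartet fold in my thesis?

Check in acid first. Those cytosines could pair on top of a third quartet, where their protonation exchange may make all four of its iminos invisible around neutrality. Lowering the temperature may not recover them.

Adjust that same tube to pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4, never reannealing. Using the fullest spectrum, probably below pH 6, calculate quartets as total Hoogsteen imino area divided by four single-proton areas. The effect is sparsely documented, so inspect your aromatic peaks too. A persistent pattern supports one fold throughout, whereas a new set suggests refolding.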